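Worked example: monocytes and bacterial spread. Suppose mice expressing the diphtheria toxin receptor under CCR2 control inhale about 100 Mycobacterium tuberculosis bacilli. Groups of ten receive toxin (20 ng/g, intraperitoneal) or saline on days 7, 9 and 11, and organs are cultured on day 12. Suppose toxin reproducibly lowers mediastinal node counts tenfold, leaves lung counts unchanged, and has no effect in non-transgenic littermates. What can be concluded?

The toxin removes cells according to CCR2 expression, so you need to consider whether something other than monocyte loss explains the result. Some NK cells and activated CD4 T cells will be affected, but they would have to account for a tenfold fall in node bacteria. They are not significant carriers of the bacilli, their loss would tend to weaken bacterial control, and the specific T cell response is only beginning by day 12. They are unlikely explanations. CCR2-expressing conventional dendritic cells are more credible contributors because they can carry bacteria to the node, and this design does not separate them from monocytes and their progeny.

You might also ask whether the nodes simply had a smaller source of bacteria or suffered nonspecific toxicity. Unchanged lung counts argue against the first, and the unaffected non-transgenic littermates argue against the second. Depletion also coincides with the period when bacilli normally first reach the node, which fits a transport defect, although counts alone cannot distinguish reduced arrival from fewer host cells supporting growth there.

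You can conclude that CCR2-expressing cells are needed for most of the early establishment of bacteria in the mediastinal node during days 7 to 12, with no detectable effect on lung burden over that interval. The likeliest explanation is that monocytes or their progeny carry bacilli from lung to node. Restoring node counts with purified wild-type monocytes would support assigning the effect specifically to that lineage.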